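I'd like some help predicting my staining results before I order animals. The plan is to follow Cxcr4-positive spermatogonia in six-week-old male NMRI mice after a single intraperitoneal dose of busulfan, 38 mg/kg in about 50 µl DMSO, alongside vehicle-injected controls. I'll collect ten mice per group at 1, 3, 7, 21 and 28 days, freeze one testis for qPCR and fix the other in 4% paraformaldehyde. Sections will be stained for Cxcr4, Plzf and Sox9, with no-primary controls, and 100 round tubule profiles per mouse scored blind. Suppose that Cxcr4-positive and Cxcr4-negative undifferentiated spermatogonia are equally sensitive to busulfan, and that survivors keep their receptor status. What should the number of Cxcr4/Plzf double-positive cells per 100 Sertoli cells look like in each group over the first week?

The solvent is the first thing I would check, since both groups receive it. Fifty microlitres of DMSO in a mouse of roughly 30 g is about 1.8 g/kg. That can irritate the peritoneum, but it disperses quickly into body water, reaching only a few tenths of a percent. To distort your comparison it would have to kill a substantial share of spermatogonia or Sertoli cells, which is unlikely after one such dose.

Busulfan could also affect your denominator, but Sertoli cells have stopped dividing by six weeks and largely survive this treatment. Tubule shrinkage comes mainly later, as the missing spermatogonia fail to replace older germ cells, and counting per Sox9-positive nucleus largely allows for it. Paraformaldehyde may mask some Cxcr4 staining, but with matched fixation that should lower detection similarly in both groups without creating a time trend.

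I would therefore expect the vehicle group to stay approximately level while the busulfan group falls progressively. Day 1 should be near control, because alkylated cells take time to die, often as they attempt division. A decline should be emerging by day 3, and by day 7 only a small fraction should remain, roughly a quarter of control or less, with many profiles containing none even though spermatocytes and spermatids persist. Under your assumptions, the Cxcr4-positive share of Plzf cells stays about constant, while double-positive cells per 100 Sertoli cells fall in step with the whole Plzf population.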